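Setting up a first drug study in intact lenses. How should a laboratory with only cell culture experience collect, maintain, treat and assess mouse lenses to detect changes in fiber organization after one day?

I'd culture lenses from mice aged four to eight weeks, giving one lens drug and its partner vehicle, then assess fixed equatorial sections. Start with about six mice, after practicing on spare eyes, because dissection damage easily mimics a drug effect.

Immediately after euthanasia, open each eye from the back in warm medium, cut the zonules and lift the lens with a wide-bore pipette, never forceps. Place each in 2 mL of serum-free M199 with antibiotics, 0.1% BSA and about 1 ng/mL FGF2 in a 24-well plate at 37°C and 5% CO2, filling the outer wells with PBS. Without FGF2, young equatorial fiber tips lose their hexagonal packing, while 5 ng/mL or more tightens it and could mask a drug effect. Keep the medium near 300 mOsm. After two to four hours, discard cloudy or torn lenses.

Treat for 24 hours, starting near the concentration effective in cells and keeping DMSO matched, ideally at 0.1%. Pilot a few doses, since effective and toxic levels can be close. Include freshly fixed lenses to reveal culture artifacts and confirm the FGF2 dose for your batch. Photograph lenses over a grid before and after treatment while still warm, since cooling can cloud young lenses.

Nick the capsule at a pole, fix in 1% paraformaldehyde for about four hours, cryoprotect in sucrose and cut 12 µm sections across the fibers. Stain with phalloidin, wheat germ agglutinin and DAPI. Score cell width and radial column alignment blind at matched depths, concentrating on the outer 100 µm, where drug access is best, and analyze pairs by mouse. If sectioning proves difficult, confocal imaging of fixed whole lenses shows the superficial fibers well.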